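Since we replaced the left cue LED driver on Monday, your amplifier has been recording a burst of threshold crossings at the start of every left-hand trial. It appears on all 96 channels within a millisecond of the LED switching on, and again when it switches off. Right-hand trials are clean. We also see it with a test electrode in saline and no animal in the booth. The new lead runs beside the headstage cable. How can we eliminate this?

The new LED lead is almost certainly coupling its switching edges into the headstage cable. Keep the saline setup, flash the cue 100 times, and compare the LED-triggered broadband average after each of these steps, stopping when it's clean.

1. Reroute the lead. Keep it at least 30 cm from the headstage cable and reference wires, crossing at right angles where necessary. Twist the LED supply and return together to reduce magnetic pickup. This may be all you need.

2. Shield it. Use shielded twisted pair, with the shield grounded at the driver end only, and put the driver outside the booth.

3. Slow the edges. The new driver probably switches faster than the old one. Use its ramp setting, or an RC filter suited to the driver, for a rise and fall of a millisecond or two. Avoid PWM dimming, which adds more edges.

4. Separate the power and ground. If moving the lead changes nothing, go straight to running the driver from a battery. If that helps, give it an isolated supply. Opto-isolate the trigger too, since it can carry a shared ground. Check that the headstage reference and ground connections weren't loosened on Monday.

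If anything remains, cover the LED with opaque material while it still switches. An artifact that disappears is caused by light reaching the electrode or headstage, so shade them. The fallback is to copy the clean right-side driver and wiring, or move the LED outside and bring the light in by fiber. Afterward, use a photodiode to confirm that both cues match in brightness and timing, then check again with the animal connected.

Flag every session since Monday, because a left-only artifact can pass for hand selectivity. If you saved broadband data, interpolate across the transients before filtering, subtract the common median and detect spikes again. Otherwise, exclude a few milliseconds around cue onset and offset, using the saline recording to set the width. Treat left and right trials identically.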